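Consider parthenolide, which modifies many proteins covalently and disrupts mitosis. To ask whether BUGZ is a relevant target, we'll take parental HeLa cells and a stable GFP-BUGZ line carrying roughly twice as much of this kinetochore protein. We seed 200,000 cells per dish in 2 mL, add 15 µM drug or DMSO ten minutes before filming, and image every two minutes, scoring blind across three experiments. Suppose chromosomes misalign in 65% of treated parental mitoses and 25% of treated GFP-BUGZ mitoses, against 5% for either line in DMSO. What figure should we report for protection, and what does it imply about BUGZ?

Your readout counts cells that fail to align their chromosomes, so it responds to anything that changes either drug exposure or the robustness of kinetochore attachment. The matching 5% baselines show that the lines behave similarly without drug, and let you subtract the background cleanly.

One way to get rescue without BUGZ mattering would be for the extra protein to soak up parthenolide. However, each dish holds 30 nmol of drug. Allowing a generous million extra molecules per cell, 200,000 cells contain roughly 0.3 pmol of extra BUGZ, about a hundred-thousandth as much. Even several reactive cysteines per molecule would make no dent. Depletion inside the cell is also implausible, because this permeable drug is replenished from the medium and already meets millimolar glutathione. If BUGZ were merely an irrelevant binder, you would expect about 65% misalignment in both lines.

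The more credible limit is that extra BUGZ could strengthen attachments against damage done elsewhere, or that the stable line could differ in something like glutathione content. The DMSO controls would not show either effect. An unrelated difference would have to be substantial to remove most of the phenotype, and nothing given suggests one, but an independent line would check it. Direct targeting explains the result naturally: if the drug modifies a similar fraction in both lines, doubling BUGZ leaves twice as much intact.

I would report about 67% protection against drug-induced misalignment. The excess over DMSO falls from 60 to 20 percentage points, so protection is (60 − 20)/60. Give the raw rates and the 40-point absolute reduction alongside it. This supports BUGZ as a functionally relevant target, although it does not prove direct action or mean that BUGZ accounts for two-thirds of the drug's effect. To establish direct action, map the adduct and test whether a functional mutant lacking that cysteine protects better than wild type at matched expression.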